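Seeing two genes move together in normalised RNA sequencing data, a hasty reader would call them co-regulated. Yet normalisation assumes that every count grows in step with the sample's total reads. Two genes that both lag behind are overcorrected together, and the arithmetic alone makes them correlate.

An equally hasty reader might say that a bat rarely enters torpor because its skin is seldom much colder than at evening departure. In cool places, though, the departure reading can itself be cold. Both readers have mistaken the behaviour of a reference for a finding.

**Exercise.**

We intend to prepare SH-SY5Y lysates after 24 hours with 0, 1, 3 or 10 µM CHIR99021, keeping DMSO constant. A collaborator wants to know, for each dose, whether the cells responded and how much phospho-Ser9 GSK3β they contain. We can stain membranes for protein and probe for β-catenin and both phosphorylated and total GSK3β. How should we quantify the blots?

**Solution.** The customary divisor for a phosphoprotein is, in this design, the treatment's target. When a divisor varies along with the condition, it stamps a trend onto the results.

Total GSK3β would take the place of total reads or departure temperature. Should it dwindle with dose, constant phospho-Ser9 would become a convincing dose response. We need no gene-by-gene modelling to escape this, because the membrane offers an independent standard.

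CHIR99021 both inhibits GSK3β and, at 10 µM for 24 hours, makes it less abundant in these cells. The lower doses must be measured. Divide all three bands by their lane's protein stain, then by the vehicle value, and plot each against dose across independent batches. Call a response when β-catenin rises beyond vehicle variation, without requiring level GSK3β. Give the collaborator phospho-Ser9/stain as the amount, and supply phospho/total only alongside its two components.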